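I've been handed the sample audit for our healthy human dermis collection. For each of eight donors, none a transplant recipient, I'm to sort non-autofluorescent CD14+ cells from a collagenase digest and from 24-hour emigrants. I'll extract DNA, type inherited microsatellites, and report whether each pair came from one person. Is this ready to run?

My two routes may collect different members of one population, and that can pass for change. In ancient dental plaque, an unrecognised sister species gets counted as a gum bacterium, making differences between species look like evolution.

Here, CD1c− macrophages can stay in the dermis while CD1c+ dendritic cells leave, so subset differences can imitate maturation. An expression study would need CD14+CD1c+ cells from both preparations, and a check of who stays behind, since labs disagree about that.

But the distortion requires the subsets to differ in what I measure. Both carry their donor's inherited alleles, so any mixture gives the same genotype. The selection may well happen, and it cannot change a match. I'll sort all the non-autofluorescent CD14+ cells, type them and compare the pairs as planned.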